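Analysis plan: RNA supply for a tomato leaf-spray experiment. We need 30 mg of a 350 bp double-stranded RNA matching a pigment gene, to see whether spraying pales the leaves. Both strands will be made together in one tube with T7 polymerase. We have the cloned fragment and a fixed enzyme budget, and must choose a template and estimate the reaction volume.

Most people would flank the fragment with inward-facing T7 promoters. In vitro, expect that to yield several times less, probably because opposing polymerases interfere. We will instead point two promoters outward, each transcribing its own target copy, with the copies arranged as direct repeats. Three terminators will follow each copy. After linearizing in the backbone and transcribing, we will treat with DNase and RNase T1, since terminators with trimming leave fewer apparent multimers than run-off transcription. Evidence covers few targets, so a purified pilot's full-length yield will set our volume.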